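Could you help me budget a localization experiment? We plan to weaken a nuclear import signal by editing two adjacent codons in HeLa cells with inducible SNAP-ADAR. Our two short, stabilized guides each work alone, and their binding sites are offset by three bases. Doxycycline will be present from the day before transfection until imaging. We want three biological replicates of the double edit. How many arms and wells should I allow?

Most people would first ask whether the editor will be present throughout, but your early and continuous induction takes care of that.

What sets your well count is that two reagents need one stretch of the same molecule. That is a serious conflict when each must stay there to be effective. It can be negligible when each makes a lasting alteration and moves on, because the site is then vacant for much of the time.

Here the lasting alteration is the inosine, and the guides are probably only short-term visitors. Their chemistry protects them from nucleases, which doesn't mean that it holds them on the transcript. If you budget for competition, with both orders of addition and a new guide spanning both codons, you will probably spend most of your wells on a problem that you don't have.

Make co-transfection of your existing guides the only double-edit arm. Reverse-transfect 50,000 cells per well of a 96-well plate with one mix containing 2 pmol of each guide in 150 µL. Since few overlapping pairs have been tested, add two arms in which each guide is paired with a non-overlapping guide that also recruits the enzyme, at the same total dose. With an untreated arm, that makes four arms and twelve wells for imaging, plus twelve for RNA. Each site should be edited about equally well with either partner. Add staggered arms later only if the overlapping pair alone falls short.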